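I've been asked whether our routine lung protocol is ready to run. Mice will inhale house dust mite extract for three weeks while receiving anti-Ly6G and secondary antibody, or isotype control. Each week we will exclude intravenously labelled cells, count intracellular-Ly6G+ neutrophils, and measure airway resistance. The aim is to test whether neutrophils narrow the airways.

I notice that one number stands for a possibly mixed population. When parts respond differently, their total describes none of them well. In behavioural work, pooling attentive and inattentive trials can even make mice that switch after errors seem to repeat them.

Here, surviving neutrophils could conceal the loss of a subset, and unchanged resistance might wrongly exonerate them all.

In the nose, this treatment can deplete Siglec-F+ neutrophils more consistently than Siglec-F− ones. Findings differ between labs, and for our lungs it's only a suspicion, but I want it checked before I approve. I'll add surface Siglec-F and a fluorescence-minus-one control. If control lungs hold appreciable numbers of both subsets, I'll report each one's absolute count and depletion at every weekly harvest.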